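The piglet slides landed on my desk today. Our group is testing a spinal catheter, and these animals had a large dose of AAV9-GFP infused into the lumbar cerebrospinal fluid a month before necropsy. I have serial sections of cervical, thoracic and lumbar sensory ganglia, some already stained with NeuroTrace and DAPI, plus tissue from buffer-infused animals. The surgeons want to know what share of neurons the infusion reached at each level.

What could distort a comparison between levels? In mice, heavy intrathecal transduction can leave very green neurons without Nissl staining, while satellite cell nodules take the place of others. If pigs respond similarly, a NeuroTrace-based count would shortchange the best-reached ganglia and conceal harm there. I don't know that they do, so I must look.

Working from coded slides, I'll draw around nucleated NeuroTrace neurons without seeing GFP, giving N. A single cutoff from buffer animals gives the positives, P. Afterward I'll comb unsaturated GFP images for positive, nucleated, neuron-shaped cells I skipped, giving A. Each piglet and level gets both 100 × P/N and 100 × (P + A)/(N + A), the latter being a logical but untested repair. Another neuronal marker can reveal cells dark in both channels.

Knots of small nuclei will be logged but excluded. Adjacent sections need blinded H&E grading for mononuclear cells and nodules, and I'll check neuron counts and sizes against level-matched controls. Wherever there are lesions, I'll tell the surgeons that the percentage covers only the neurons that survived.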